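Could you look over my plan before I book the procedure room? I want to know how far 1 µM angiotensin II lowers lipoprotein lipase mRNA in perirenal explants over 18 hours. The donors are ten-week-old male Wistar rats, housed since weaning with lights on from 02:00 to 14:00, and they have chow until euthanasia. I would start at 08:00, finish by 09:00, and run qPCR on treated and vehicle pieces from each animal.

Book the room for 08:00. Morning collection risks a false negative when it falls near lights-on, because perirenal fat is then unresponsive even in fed rats. Your lights come on at 02:00, so your fed donors will already be six hours into their light phase, which is the recommended time.

Dissect promptly and run the paired cultures as you describe. Subtract the reference-gene Ct from the lipoprotein lipase Ct to get ΔCt, then subtract each rat's vehicle value from its treated value to get ΔΔCt. Report 2^(−ΔΔCt), counting each rat as one replicate.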